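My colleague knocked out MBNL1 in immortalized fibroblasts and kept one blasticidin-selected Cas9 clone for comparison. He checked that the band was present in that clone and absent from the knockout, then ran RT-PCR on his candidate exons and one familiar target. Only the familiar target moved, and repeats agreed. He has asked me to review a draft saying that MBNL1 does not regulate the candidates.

The claim needs a comparison with the original fibroblasts. A selected control can keep its band while expressing far less protein. The familiar target might need only a trace, while the candidates need more than either clone has. Repeats would share that bias.

This is only a possibility, so test it. Quantify MBNL1 in several controls against parental lysate dilutions on one blot, then repeat the RT-PCR with parental cells and a clone matching them. Meanwhile, write, "These clones did not differ detectably at the candidate exons, but regulation at parental levels remains possible."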